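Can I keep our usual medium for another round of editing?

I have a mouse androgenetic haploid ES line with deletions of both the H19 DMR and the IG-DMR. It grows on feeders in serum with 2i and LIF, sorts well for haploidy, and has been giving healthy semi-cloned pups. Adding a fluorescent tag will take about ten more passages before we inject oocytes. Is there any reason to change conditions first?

Both DMRs are deleted in your line, which settles the question. Medium choice becomes critical when donor cells depend on methylation at those regions, since it fades in 2i and also during extended serum culture with a Src inhibitor. Such lines need Src-inhibitor medium throughout, with serum withdrawn after one or two passages. Your deletions already mimic the paternal state, and there is no methylation at those sites to lose. Keep your established medium, add the tag, confirm the edit and karyotype, sort for haploid cells and inject as usual.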